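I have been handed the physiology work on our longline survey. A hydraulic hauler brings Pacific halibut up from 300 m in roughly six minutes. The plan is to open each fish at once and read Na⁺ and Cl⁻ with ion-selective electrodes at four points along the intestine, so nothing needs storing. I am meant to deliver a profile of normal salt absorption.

My electrodes will read whatever the haul leaves behind. Even without a swim bladder, a fish towed upward probably takes seawater into its gut, raising anterior NaCl and osmolality and diluting Mg²⁺. That alone could draw my absorption profile.

I need most fish alive in aerated seawater at bottom temperature. I'll stagger sampling from about nine days until readings plateau, leaving fish unfed and unhandled for the last four days. Their gut and plasma osmolalities should nearly match. Those fish supply my resting estimate, albeit at surface pressure. Deck readings become the post-capture comparison.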